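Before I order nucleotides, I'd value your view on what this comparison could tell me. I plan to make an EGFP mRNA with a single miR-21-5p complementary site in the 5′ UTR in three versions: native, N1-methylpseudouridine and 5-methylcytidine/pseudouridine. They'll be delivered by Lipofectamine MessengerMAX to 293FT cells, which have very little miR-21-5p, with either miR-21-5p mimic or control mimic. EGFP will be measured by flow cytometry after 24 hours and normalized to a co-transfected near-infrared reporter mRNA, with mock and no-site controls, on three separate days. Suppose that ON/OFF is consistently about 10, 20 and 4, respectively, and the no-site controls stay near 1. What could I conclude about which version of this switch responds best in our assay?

I'd start with what the ratio cancels. Each chemistry is compared with itself, with and without miR-21-5p, so differences in baseline translation and delivery largely divide out. The near-infrared reporter corrects for uptake, and no-site controls near 1, made with the matching nucleotides, argue against the mimic simply altering expression in general.

Could the ranking belong to EGFP or 293FT cells instead of to microRNA sensing? Modified bases can affect translation and innate immune responses differently across sequences and cells. But the protein and the cells are identical in all three arms, and the repression requires both the mimic and its site. An artefact would need to create twofold to fivefold differences while leaving the no-site controls untouched, which I find unlikely. Another cell type or coding sequence might change the numbers, but you are asking about this assay.

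I'd also consider whether autofluorescence compresses the ratio for a dim transcript. For a true 20-fold response to read as 4, background would have to be about a fifth of the measured ON signal. EGFP mRNA delivered to 293FT cells usually gives signals roughly a hundred times background or more, so that is improbable, and your mock wells will show it directly. Even a background of 1% would only reduce 20 to about 17.

I would conclude that the N1-methylpseudouridine switch responds best in your assay, with about twice the dynamic range of native RNA and five times that of 5-methylcytidine/pseudouridine. The ratios correspond to 95% repression, against 90% and 75%, respectively. They apply to this mimic dose at 24 hours and do not tell you whether binding, cleavage or expression kinetics explains the advantage. The comparison answers your question, so I'd order the nucleotides.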